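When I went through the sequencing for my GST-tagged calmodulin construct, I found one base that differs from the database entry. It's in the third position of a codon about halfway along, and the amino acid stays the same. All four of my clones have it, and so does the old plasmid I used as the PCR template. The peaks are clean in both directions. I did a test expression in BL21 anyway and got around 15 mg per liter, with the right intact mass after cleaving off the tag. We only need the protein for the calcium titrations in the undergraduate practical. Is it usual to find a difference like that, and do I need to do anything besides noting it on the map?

Yes, it's usual, and noting it on the map is all you need to do. Because the change is in the template and all four clones, with clean reads in both directions, it was there before your PCR. It could be a natural variant, a leftover from earlier cloning or a deliberate change to a restriction site, and there's no need to find out which.

A silent change leaves the protein sequence, and therefore its calcium binding, the same. It can occasionally affect expression, but 15 mg per liter with the right intact mass settles that. Record the position and both codons, add "silent, also in parent plasmid", and make a glycerol stock of the clone you tested.

For the practical, calcium carried over from the prep is much more likely to affect the results:

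- Strip bound calcium with EDTA or EGTA, then dialyze or desalt thoroughly, since leftover chelator also distorts the titration.
- Use Chelex-treated buffer and plastic containers, because ordinary buffers and glass can contribute micromolar calcium.
- Measure concentration with calmodulin's own extinction coefficient, about 3,000 per molar per centimeter at 276 nm for the vertebrate protein. It has no tryptophan, so a little residual GST will inflate the reading.

Then freeze it in class-sized aliquots and run one titration yourself before the students do.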